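Skimming a blot, I might decide that plasmin doesn't cut annexin A2 on endothelial cells, because the clipped band persists when plasmin is blocked. In fact another protease, probably from the serum, makes an almost identical fragment. It takes inhibitors of both to preserve the protein.

My other reading concerned Arabidopsis leaves that bleach where a silencing RNA spreads from the veins. Mutants with impaired cell-to-cell movement still bleach, probably because sap and less affected channels carry the RNA. Both readouts record that something happened without recording how.

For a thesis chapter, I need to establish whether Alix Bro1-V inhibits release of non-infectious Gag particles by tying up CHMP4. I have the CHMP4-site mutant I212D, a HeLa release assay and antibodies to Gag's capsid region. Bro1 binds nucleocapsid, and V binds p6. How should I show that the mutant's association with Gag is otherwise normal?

I have two links between one pair of proteins, and any assay satisfied by either will understate damage to the other. Bound Gag would be my clipped band or bleached leaf, with p6 standing in for the second protease or the sap. I'd overrate the mutant's selectivity and so overstate my case for CHMP4.

Co-immunoprecipitation with full-length Gag won't do by itself, because I212D keeps that binding while losing detectable binding to Gag without p6. I'll build one Gag lacking p6 and another lacking nucleocapsid, both visible to my capsid antibodies. I'll run them beside intact Gag with wild-type and mutant Bro1-V, using the very plasmids from the release assay. If the expected pattern holds, the chapter will say that relief of inhibition could reflect lost CHMP4 binding, lost nucleocapsid binding or both.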